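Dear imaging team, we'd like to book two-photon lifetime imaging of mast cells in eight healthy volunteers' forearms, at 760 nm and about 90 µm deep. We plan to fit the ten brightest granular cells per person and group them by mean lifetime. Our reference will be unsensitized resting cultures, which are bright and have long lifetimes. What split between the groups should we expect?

Taking the top ten screens candidates by a trait that some real ones may lack, and such screens can exclude a whole class. In drug modelling, similarly, keeping only receptor models with the familiar ligand pose can eliminate the most useful one before it is tested.

Expect your sample to lean towards short lifetimes, which you might misread as widespread activation. In living dermis, short-lifetime cells are about 2.5 to 2.7 times brighter than long-lifetime cells, an unexplained reversal of the order in your cultures.

Please count every qualifying cell in a defined volume instead, including faint, round, granular ones in collagen gaps. We'll set the detection threshold and exposure from long-lifetime cells in a skin pilot, so allow nearly three times the exposure that the bright cells need.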